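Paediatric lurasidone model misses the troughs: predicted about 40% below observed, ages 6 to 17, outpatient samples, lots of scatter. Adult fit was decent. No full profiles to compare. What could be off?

My best bet is sample timing. Lurasidone is often taken with the evening meal, so a morning "trough" may be only 12 to 16 hours after dosing. Simulate that window first, using recorded times if available. If the gap remains, check these in order:

- The model may miss the slow terminal phase. Check adult steady-state troughs specifically, and revisit distribution if they're also low.
- Food roughly doubles AUC, so confirm that you simulated fed dosing.
- Dropping unquantifiable samples inflates the observed mean. Apply the same cutoff to your predictions.
- Clearance may be too high. Plot residuals against weight, age and CYP3A inhibitor use before adjusting it, as ontogeny is unlikely to matter by six.

Without dosing times, report predictions across 12 to 24 hours rather than refitting to these troughs.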